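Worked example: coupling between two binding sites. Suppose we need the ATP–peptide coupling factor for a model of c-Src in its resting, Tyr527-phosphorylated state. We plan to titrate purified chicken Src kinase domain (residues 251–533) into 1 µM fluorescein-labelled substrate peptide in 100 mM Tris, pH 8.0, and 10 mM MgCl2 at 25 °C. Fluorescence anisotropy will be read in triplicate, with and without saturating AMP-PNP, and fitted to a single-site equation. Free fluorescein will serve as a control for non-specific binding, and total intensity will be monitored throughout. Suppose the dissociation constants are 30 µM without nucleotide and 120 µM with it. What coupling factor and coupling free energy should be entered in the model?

The arithmetic gives a dissociation constant ratio of 120/30 = 4, and a coupling free energy of RT ln 4, or +0.82 kcal/mol (+3.4 kJ/mol) at 25 °C. If the model proved wrong despite clean controls, the likeliest cause would lie in the choice of protein. Free fluorescein and total intensity test the optical readout, but neither reveals whether the kinase is in the state being modelled.

In resting Src, phosphorylated Tyr527 binds the SH2 domain while SH3 grips the SH2–kinase linker. This assembly favours an inactive kinase, with helix αC displaced and the activation loop arranged in a way that hinders peptide binding. Residues 251–533 include Tyr527 but lack SH2 and SH3, so they cannot form that assembly even if the tail is phosphorylated.

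Coupling depends on how each ligand shifts the kinase's conformations, which is exactly what the regulatory domains constrain. The entire measured effect is only about 1.4 RT, so a change of under 1 kcal/mol could erase or double it. Autoinhibition can readily involve energies that large. The cooperativity may well persist in intact Src, but its magnitude cannot be assumed to carry over.

AMP-PNP is also an imperfect mimic of ATP, which adds uncertainty, although this is secondary to measuring the wrong regulatory state.

The factor of 4 (0.25 if defined by association constants) and +0.82 kcal/mol should be reported as negative coupling for the isolated domain with AMP-PNP. They should not be entered as resting-state values, which cannot be determined from these data. Repeat both titrations with SH3–SH2–kinase or full-length Src phosphorylated on Tyr527 by Csk, confirming that Tyr416 is unphosphorylated and that the weaker binding expected is still measurable. Until then, treat the coupling as an uncertain parameter and test a range that includes both 1 and 4.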